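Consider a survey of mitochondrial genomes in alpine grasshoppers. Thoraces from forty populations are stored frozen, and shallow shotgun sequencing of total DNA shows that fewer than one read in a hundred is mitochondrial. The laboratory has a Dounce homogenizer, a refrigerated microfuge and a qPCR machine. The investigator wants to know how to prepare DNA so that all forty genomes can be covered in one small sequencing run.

The conventional scheme removes nuclei at 1,000 × g and treats the next pellet as mitochondria, but much nuclear DNA can escape that first spin. In moth thorax, material sedimenting next at 6,000 × g is no richer in mitochondrial DNA than whole tissue, and may be poorer. The enrichment lies in the liquid above it.

Homogenize a few thoraces in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. Centrifuge at 1,000, 6,000 and 13,000 × g, each for 10 minutes at 4 °C, always carrying the supernatant forward. Extract library DNA from the last pellet only.

These forces rest on one moth species, so calibrate them for grasshoppers. Divide cleared homogenate among middle spins of 2,000, 4,000, 6,000 and 8,000 × g, finishing each at 13,000 × g. Assay both pellets and reserved homogenate by qPCR. With ΔCt = Ct(single-copy nuclear gene) − Ct(mitochondrial gene), enrichment is 2^(ΔCt of pellet − ΔCt of homogenate). Adopt the force giving the richest final pellet with sufficient DNA, and confirm by pilot sequencing, because qPCR can overstate the gain.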